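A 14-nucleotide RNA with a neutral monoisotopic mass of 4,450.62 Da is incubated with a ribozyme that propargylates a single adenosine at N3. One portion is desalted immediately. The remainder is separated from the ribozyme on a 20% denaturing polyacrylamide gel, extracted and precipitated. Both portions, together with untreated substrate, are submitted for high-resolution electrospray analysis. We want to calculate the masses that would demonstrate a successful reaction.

The telling detail is that an N3 adduct has been through gel purification. A spectrum reports the molecule that survives handling, so the calculation must follow three reactions.

1. Replacing hydrogen with propargyl gives M + Δ, where Δ is 38.02 Da. This comes to about 4,488.64 Da.
2. Alkylation leaves C2 electrophilic. Water adds and opens the six-membered ring, giving a formamide at M + Δ + 18.01, or 4,506.65 Da.
3. Deformylation removes a net 27.99 Da. The stable aminoimidazole therefore lies at M + Δ − 9.98, or 4,478.65 Da using unrounded increments.

The immediately desalted portion should match step 1, the purified portion step 3, and the control M. Ending the calculation at alkylation puts the purified mass 10 Da too high, while ending it at ring opening puts it 28 Da too high.

None of these reactions consumes the alkyne. A copper-catalysed biotin azide click should therefore shift the product on a gel, distinguishing it from dimethylated or formylated RNA, which also reads +28.

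This pathway is inferred from short RNAs, and the responsible purification step is unknown, so inspect each spectrum at all three values.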